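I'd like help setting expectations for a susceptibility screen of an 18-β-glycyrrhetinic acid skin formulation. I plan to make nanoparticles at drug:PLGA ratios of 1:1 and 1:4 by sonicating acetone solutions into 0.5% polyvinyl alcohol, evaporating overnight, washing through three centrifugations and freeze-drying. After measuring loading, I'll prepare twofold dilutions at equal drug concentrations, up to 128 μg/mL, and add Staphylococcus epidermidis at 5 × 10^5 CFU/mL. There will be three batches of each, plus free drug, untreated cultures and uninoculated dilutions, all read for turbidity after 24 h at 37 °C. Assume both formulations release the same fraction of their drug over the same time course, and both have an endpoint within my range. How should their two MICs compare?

Broth dilution was developed for dissolved drugs, so it relies on the nominal dose being available to the bacteria, the vehicle being inert and cloudiness meaning growth. Nanoparticles don't guarantee the first, but your matched drug concentrations and assumed identical release give both formulations the same exposure.

I next wonder whether the carrier could inhibit growth and flatter the 1:4 particles. If loading follows the feed ratios, the top wells hold roughly 0.13 and 0.5 mg/mL PLGA. To shift the MIC, that difference would have to do the work of about half the drug. PLGA has little antibacterial activity, and it hydrolyses over weeks, so a day's acid release should barely affect the broth. Overnight evaporation, three washes and freeze-drying leave negligible acetone, and residual polyvinyl alcohol is essentially inert at these levels. I don't see an effect of the necessary size.

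Then there is cloudiness, since the 1:4 particles will scatter more light at each drug concentration. That would matter if it hid full growth, but your uninoculated dilutions show the background for each well, and a grown S. epidermidis culture should be distinguishable from it.

I therefore expect the two MICs, expressed as drug concentration, to be the same, give or take the usual single twofold dilution. The 1:4 formulation will simply need more powder to get there, roughly 2.5 times as much if loading follows the feed ratios. Both may read higher than free drug if release is slow or incomplete.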